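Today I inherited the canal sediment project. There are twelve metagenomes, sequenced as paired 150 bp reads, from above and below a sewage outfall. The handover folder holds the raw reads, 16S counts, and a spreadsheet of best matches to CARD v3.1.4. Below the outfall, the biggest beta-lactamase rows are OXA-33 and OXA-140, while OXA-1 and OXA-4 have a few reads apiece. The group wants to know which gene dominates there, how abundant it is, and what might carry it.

Most people would first pick the biggest row, or recognize the family and write OXA-1. I can't defend either choice. This release holds two shortened copies of the 831 bp OXA-4 sequence, named OXA-33 (768 bp) and OXA-140 (705 bp). Their ranking may reflect only how the software breaks ties, so OXA-4 is my candidate despite its tiny count.

My most important job is therefore to align the hit references with the whole OXA-1 family and look at where each starts and stops. I'll fold every fully contained entry into its longer allele, keeping several candidates if several contain it. Anything with independently supported differences stays separate.

Next I'll rerun the search, saving all equal best hits, and work out what fraction of reads are ambiguous. Only reads crossing distinguishing positions can separate alleles.

I still need evidence from this canal, since the existing assembly support for OXA-4 is narrow and lacks isolate confirmation. I'll assemble the twelve samples individually, predict genes, and compare them with full-length references. The short entries could match perfectly again, so I must read the runners-up and reference coverage. Then I'll map reads back at the nucleotide level, watching for uneven depth or mixed bases that could reveal a minority allele.

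For abundance, each read counts once against the full gene. I'll divide gene reads per base of gene by 16S reads per base of 16S.

For the carrier, I'll compare gene depth with contig depth. Similar depths support that context. Excess contig depth suggests copies without the gene, and excess gene depth suggests other locations. Flanking genes will only hint at a host, which could be an ordinary sediment bacterium.

Until a complete gene settles the allele, my summary will say, "an OXA-1 family gene, probably OXA-4, merged from the partial entries OXA-33 and OXA-140."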